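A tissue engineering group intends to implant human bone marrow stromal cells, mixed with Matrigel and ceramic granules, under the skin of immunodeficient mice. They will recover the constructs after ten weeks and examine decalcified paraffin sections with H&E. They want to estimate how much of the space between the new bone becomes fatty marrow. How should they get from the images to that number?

The Matrigel in the mixture is the detail that matters. Rat periosteal organoids grafted in it beneath nude mouse skin contain fat-like vacuoles negative for perilipin and Oil Red O. Persisting gel is the probable, unconfirmed explanation. Whether human constructs behave similarly is unsettled, so the group should check.

Consider how the image forms. Paraffin processing dissolves an adipocyte's lipid and leaves a hole. An oil cyst also leaves one, as can a space that held no fat. Clear area is thus the sum of several things, and shape cannot reliably separate them.

An adipocyte has both lipid and a perilipin rim. Seeing the lipid requires reserving fixed tissue for frozen sections, without solvent exposure. Seeing the rim requires an antibody reactive with human and mouse perilipin. Since either stain can fail, both must be run on adjacent sections beside fatty marrow processed identically, including decalcification.

With that control positive, the group should divide the area of vacuoles showing both markers by total cavity area and report this as the fat fraction.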